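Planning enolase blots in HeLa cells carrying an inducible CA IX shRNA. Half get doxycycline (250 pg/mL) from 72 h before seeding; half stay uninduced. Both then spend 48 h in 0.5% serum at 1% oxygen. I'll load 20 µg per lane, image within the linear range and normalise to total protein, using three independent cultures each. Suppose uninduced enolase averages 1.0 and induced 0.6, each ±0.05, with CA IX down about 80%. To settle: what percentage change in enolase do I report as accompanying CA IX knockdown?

The arithmetic is (0.6 − 1.0)/1.0, a 40% decrease. The question is whether anything besides shRNA induction could produce a difference that large.

Doxycycline is the obvious candidate, because only one group receives it, and it can inhibit mitochondrial translation and shift glycolytic metabolism. Those effects generally require hundreds of nanograms to micrograms per millilitre. The stated 250 pg/mL is about 0.5 nM, roughly a thousandfold lower, so even five days of exposure is unlikely to move enolase appreciably. Low serum raises the free fraction of the drug, but cannot close that gap, and metal chelation is negligible at this concentration. Although the dose is low for induction too, the 80% fall in CA IX shows that it sufficed.

Serum restriction and hypoxia both alter protein expression, with hypoxia inducing enolase itself, but the two groups share these treatments. They could distort the comparison through normalisation only if the reference signal per cellular protein differed by about two-thirds between groups. That is implausible with equal loading, total-protein normalisation and linear imaging. Any change in pH or growth caused by losing CA IX belongs to the response being described.

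The figure to report is an approximately 40% decrease in enolase relative to total protein, accompanying about 80% CA IX knockdown at 1% oxygen in 0.5% serum. If the ±0.05 values are independent standard errors, the propagated standard error is roughly 6 percentage points. The word "accompanying" is appropriate, since the blot does not establish direct regulation.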